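## Guanidinium extracts can run without cleanup

Fly nuclear matrix extracts in about 3 M guanidinium chloride can be loaded directly on Laemmli SDS-PAGE. Guanidinium precipitates dodecyl sulfate, and an aggregate forms in the wells. With the handling below, enough protein still enters the gel for band pattern comparisons and reproducible in-gel proteomics. For qualitative work on abundant extracts, routine cleanup therefore costs time you may not need to spend.

The likely but untested explanation is that SDS-coated protein enters early, leaving the precipitate behind. Alternatively, much protein may be trapped and flushed away, with a large input hiding the loss.

## Match the salt, then flush the wells

This procedure is workable, though not shown to beat cleanup or to need every step.

1. Bring all samples to about 3 M guanidinium, because uneven salt can distort lanes. The tolerated range is not established. For a volume V at molarity C, add V(3 − C)/5 of 8 M stock to weaker samples, or V(C/3 − 1) of water to stronger ones. Allow for dilution when matching protein loads.
2. Add 25 μl of 5× Laemmli buffer to 100 μl of sample, giving about 2.4 M guanidinium. Boil and load.
3. Run at 80 V until the aggregate has formed and the dye front has entered the stacking gel.
4. Switch off the power, flush the wells, and replace the buffer in the gel compartment.
5. Finish the run normally.

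Direct loading is not established for other sample types, scarce material, small wells, other gel chemistries, guanidinium thiocyanate, or accurate sizing and quantification.

## Check for protein loss

Take a guanidinium-free protein mixture resembling your sample. Run your usual amount in well-separated lanes: untreated, in 3 M guanidinium, and ethanol-precipitated from 3 M guanidinium. Add an untreated half load. Flush as above and stain with Coomassie, judging only bands that are visibly weaker at half load.

If the direct lane matches the full untreated lane, little is lost, so load directly. If it is fainter, distorted or missing bands, choose whichever treatment matches better. This tests recovery, not whether flushing is needed.

## When to clean up first

Precipitate and concentrate samples that would be too weak to detect after dilution to 3 M. Clean up before isoelectric focusing or 2D gels, because molar salt prevents focusing. Dilute or remove guanidinium before in-solution digestion, because 3 M inhibits trypsin.

For qualitative profiles or protein identification from abundant nuclear matrix extracts, load directly and flush. For other samples, or whenever recovery matters, run the check before dropping cleanup.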